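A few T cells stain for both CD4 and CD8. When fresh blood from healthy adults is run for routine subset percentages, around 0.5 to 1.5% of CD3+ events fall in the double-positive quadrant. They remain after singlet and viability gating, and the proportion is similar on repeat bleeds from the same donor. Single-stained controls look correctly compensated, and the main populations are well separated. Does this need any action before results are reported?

No action is needed. A double-positive population of 0.5 to 1.5% of T cells is normal in healthy adult blood. These are mostly mature memory cells that co-express CD4 and CD8, often with one marker dimmer than the other, and they tend to become more common with age. Your gating, compensation controls and repeat bleeds already cover the usual artefacts.

Report the results as usual, following your SOP on whether double positives are included in the CD4 and CD8 totals or listed separately, and keep that consistent with your reference ranges. If you report single positives only, expect them to sum to a little under the CD3 total, with double-positive and double-negative cells making up the rest.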